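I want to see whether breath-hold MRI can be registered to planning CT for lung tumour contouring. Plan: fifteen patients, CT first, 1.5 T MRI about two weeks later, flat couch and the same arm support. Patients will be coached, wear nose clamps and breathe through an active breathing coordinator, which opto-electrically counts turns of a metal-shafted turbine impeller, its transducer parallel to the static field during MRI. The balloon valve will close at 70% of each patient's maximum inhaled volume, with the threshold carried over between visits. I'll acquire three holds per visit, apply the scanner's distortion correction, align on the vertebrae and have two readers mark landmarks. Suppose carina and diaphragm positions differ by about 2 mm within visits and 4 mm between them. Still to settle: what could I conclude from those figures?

Let's follow the air. It passes the turbine, becomes a count, and triggers the valve. Could the magnet brake the metal shaft, so that patients inhale more than we record? Shifting the diaphragm a few millimetres would take roughly 100 mL. A thin shaft spinning parallel to the field sees almost no changing flux, and the readout is optical, so that much error is unlikely. A calibration syringe in the scanning position can confirm this.

The counted air then adds to whatever the lungs already held. We reproduce inhaled volume, but the resting volume can drift over two weeks with abdominal filling, relaxation or disease. Vertebral alignment leaves that difference in place, along with residual distortion and differences in how readers see landmarks on CT and MRI.

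We can therefore conclude that holds repeat to about 2 mm within a visit, and that these landmarks agree to about 4 mm across the whole CT-to-MRI workflow. That supports registration as an aid to contouring. We cannot assign the extra difference to the scanner or the patient, because modality and visit change together. Nor is 4 mm a treatment margin, so we should check alignment at each tumour before transferring contours.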